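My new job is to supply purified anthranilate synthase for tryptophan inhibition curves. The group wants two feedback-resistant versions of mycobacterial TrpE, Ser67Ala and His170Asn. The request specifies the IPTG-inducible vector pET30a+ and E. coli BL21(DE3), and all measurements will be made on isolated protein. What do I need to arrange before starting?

A hasty verdict that these variants cannot be handled in E. coli would cost me weeks of needless mycobacterial culture. They do consistently fail to clone in DH5α under the always-on hsp60 promoter of pMV262, and those ligations have to go directly into M. bovis BCG. My vector, however, is inducible pET30a+, and both proteins can be made from it in BL21(DE3). Protein is all I need. I'll use the requested system, induce with 0.02 mM IPTG for 16 hours at 20°C, and purify as usual.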